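A hasty reader of certain brain sections would decide that a genetic label had landed in the wrong neurons. It should mark cells making nitric oxide synthase, yet many labelled cells don't stain for that enzyme. Fix the tissue briefly and lightly, and far more do. Routine fixation probably conceals the antibody's sites.

Now consider a gold nanoparticle bearing a few biotins in a thicket of polymer. Streptavidin ordinarily seizes biotin, but here it binds poorly, probably because surrounding chains get in the way. Shorten those chains and loading improves. In both cases, binding changes while the amount of target stays put.

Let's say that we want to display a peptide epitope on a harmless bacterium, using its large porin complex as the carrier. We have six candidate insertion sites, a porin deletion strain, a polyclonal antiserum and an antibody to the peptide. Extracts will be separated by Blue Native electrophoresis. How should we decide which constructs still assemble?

Notice that we are remodelling the very object that our probes must recognise. When access varies between samples, the least accessible looks the least abundant. The assembled porin is our unstained neuron, and its crowded subunits may be our thicket, although simple scarcity could also hide it. Either way, we risk discarding a usable carrier. And we have no fixative to reduce or coating to trim, so we need other witnesses.

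Even the polyclonal can overlook a full-size mutant complex while showing a smaller band clearly, and the peptide antibody may do no better. Use both, on duplicate blots from one extract, with wild type and the deletion strain alongside. Accept a specific full-size band from either as evidence of some assembly. Before rejecting any construct, test whether it restores transport in the deletion strain, and look for normal conductance among at least 100 channel insertions across three or more bilayers.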